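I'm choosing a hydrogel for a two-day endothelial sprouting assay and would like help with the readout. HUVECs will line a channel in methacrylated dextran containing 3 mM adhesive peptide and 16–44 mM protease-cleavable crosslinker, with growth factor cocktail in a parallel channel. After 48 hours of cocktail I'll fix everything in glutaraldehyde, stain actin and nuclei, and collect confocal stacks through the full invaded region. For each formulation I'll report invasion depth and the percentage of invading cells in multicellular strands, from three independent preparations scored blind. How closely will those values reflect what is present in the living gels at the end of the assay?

What I would actually be measuring is the position of stained nuclei and the continuity of actin between them. Could fixation change either? Glutaraldehyde penetrates a thin, watery gel and immobilizes cells within minutes, while invasion proceeds at roughly a few micrometres per hour. The covalent network should hold its shape in aqueous buffer, and even a few percent shrinkage would barely alter depth or break strands.

Glutaraldehyde also produces autofluorescence, including from peptide in the gel. That could hide fine connections, but diffuse haze would not turn isolated cells into nucleated strands, and brightly stained cell bodies should remain clear.

I also wonder whether cells in faster-invading gels separate simply because they have travelled farther. That could matter when explaining why formulations differ, and would call for a depth-matched comparison. However, those cells really would be separate at 48 hours, so it introduces no error into the endpoint you asked about.

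I expect both values to reflect the living gels closely, with depth probably within several percent and only occasional ambiguous contacts affecting the strand percentage. I would quench the aldehyde, image the gels hydrated, and score connections in three dimensions, since projections can merge separate cells.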